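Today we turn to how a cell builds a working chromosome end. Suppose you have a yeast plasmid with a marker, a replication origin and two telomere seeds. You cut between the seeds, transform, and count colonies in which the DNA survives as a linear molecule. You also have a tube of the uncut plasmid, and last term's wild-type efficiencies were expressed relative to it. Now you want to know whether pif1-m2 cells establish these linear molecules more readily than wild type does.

You need to allow for competence, and that uncut tube looks ideal because a circle has no ends to heal. But it still contains the seeds. In pif1-m2, a circle with an origin and a telomere seed can give no colonies at all, and plating more won't reliably help. Divide by zero and you have no answer. Divide by a depressed count and you credit the mutant with an advantage it may not have.

So take an ordinary CEN/ARS plasmid with the same marker and no telomeric DNA. Give 100 ng to one portion of your competent cells, and 100 ng of cut vector to another. Correct both counts for the fraction plated, then divide cut by control.

Do that for wild type too, in at least three independent experiments. Last term's values won't serve, because a control that transforms better lowers every ratio.

This failure is known from one fragmentation vector in S288C, and nobody tested its mechanism there. For your construct, first try both circles in both strains and see whether their relative yields agree.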